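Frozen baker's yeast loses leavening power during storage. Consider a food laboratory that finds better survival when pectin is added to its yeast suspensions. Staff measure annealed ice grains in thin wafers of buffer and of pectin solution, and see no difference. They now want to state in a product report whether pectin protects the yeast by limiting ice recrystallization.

The wafers must also be made with yeast, because cells can make an otherwise inactive additive inhibit recrystallization. Evidence for this comes from red cells, so yeast needs its own check.

Measure mean largest grain size, G, in buffer, pectin, washed yeast, and pectin plus yeast, with at least three independent replicates. Use the product's pectin concentration and the same working density in both yeast groups. If G(pectin + yeast)/G(yeast) is clearly below both one and G(pectin)/G(buffer), report inhibition with yeast that may aid survival. Until then, report only that pectin alone showed no detectable inhibition.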